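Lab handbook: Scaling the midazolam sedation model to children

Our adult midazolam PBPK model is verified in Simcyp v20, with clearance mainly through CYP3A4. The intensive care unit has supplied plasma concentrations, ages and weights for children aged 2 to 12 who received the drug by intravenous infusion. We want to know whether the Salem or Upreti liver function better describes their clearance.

1. Confirm the route. Switching liver functions also switches the default gut curve, from maturing with Salem to flat with Upreti. Oral drugs with heavy gut extraction therefore need that curve tested separately. These infusions bypass intestinal first pass.
2. Run both functions with their defaults, because the difference here reflects the liver.
3. Choose the function whose predicted/observed clearance stays nearest 1 across ages, since drift suggests misdescribed maturation.
4. Check that choice against each new dataset, because laboratories disagree about which function performs best.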